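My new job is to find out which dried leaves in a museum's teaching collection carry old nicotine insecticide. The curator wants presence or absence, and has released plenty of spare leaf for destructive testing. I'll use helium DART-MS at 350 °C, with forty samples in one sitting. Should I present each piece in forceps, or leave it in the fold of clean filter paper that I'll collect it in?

Damage to the collection would be the obvious objection, but these pieces have been released for exactly that.

More relevant is that I'd be aiming hot gas past a friable object and straight into an instrument. Whatever flakes off gets delivered inside, where it may go on emitting through the following runs. One heavily treated leaf could then make several untreated ones read positive, and the curator would withdraw harmless specimens from teaching.

I would never put loose dust in that stream. Bare dried leaves call for the same caution, since they can scorch and shed into the inlet even when gripped in one piece. The paper stays, then, because its pores let desorbed molecules escape while the flakes remain behind.

I'll collect into 7 cm cellulose discs folded twice to form cones, with 10 mg pushed down to each tip. I'll close them by clamp pressure alone and set the tip on the gas axis for 30 seconds. An empty cone goes before the series and after every strong positive. Faint residues could be missed, so I'll report negatives as "not detected".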